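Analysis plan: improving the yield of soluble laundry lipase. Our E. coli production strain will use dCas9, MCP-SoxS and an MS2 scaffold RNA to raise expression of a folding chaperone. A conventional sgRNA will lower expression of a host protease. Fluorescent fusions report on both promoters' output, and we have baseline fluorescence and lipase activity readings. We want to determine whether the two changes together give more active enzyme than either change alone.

First, we will rebuild the protease guide on the chaperone guide's scaffold, using b2 with one 3′ MS2 hairpin for both. A conventional sgRNA appears to take shared dCas9 away from scaffold RNA, even when it has nothing to target. The combined strain could therefore lose most of its chaperone activation and falsely suggest that combining the changes is useless.

Position will set each guide's function. The activator will bind about 81 bases upstream of the transcription start. The repressor will bind downstream of the protease promoter, where SoxS recruitment does not prevent silencing. We will provide MCP-SoxS sufficient for both and use moderate, tightly controlled guide expression.

Because laboratories disagree on how severe this interference is, we will validate our own strain. We will read both reporters with neither guide, each alone and both induced, then repeat with a targetless repressor. If that control lowers chaperone fluorescence, we will reduce repressor expression and reconfirm protease knockdown. Only then will we compare lipase activity per cell across the four conditions.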